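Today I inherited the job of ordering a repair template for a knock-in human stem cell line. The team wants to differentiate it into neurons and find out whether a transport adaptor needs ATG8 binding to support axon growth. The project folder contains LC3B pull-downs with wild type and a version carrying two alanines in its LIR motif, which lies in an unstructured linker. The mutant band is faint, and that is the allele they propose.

Ordering now could leave us, months later, with normal axons and a false claim of ATG8 independence. That faint band speaks only for LC3B. The mutant might still bind most other paralogs and function through them.

Before choosing an allele, I will make a companion construct lacking the core and its C-terminal flank, around −1 to +8 from the aromatic position, leaving targeting signals alone. Wild type and both mutants, FLAG-tagged, will face GFP-tagged LC3A, LC3B, LC3C, GABARAP, GABARAPL1 and GABARAPL2. GFP alone will show background, and p62 recovery will validate the baits.

I will compare eluate/(input × captured bait) with wild type. An acceptable allele must repeatedly lose most of its binding to each normal partner while keeping its usual abundance, location and half-life. Precedent for the deletion is sparse, so I may have to shift its ends. If the alanines pass everywhere, they become our main allele.

Both mutants should go through a rescue experiment before editing. I will also plan individual paralog knockdowns, to help distinguish lost binding from incidental damage to the adaptor.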